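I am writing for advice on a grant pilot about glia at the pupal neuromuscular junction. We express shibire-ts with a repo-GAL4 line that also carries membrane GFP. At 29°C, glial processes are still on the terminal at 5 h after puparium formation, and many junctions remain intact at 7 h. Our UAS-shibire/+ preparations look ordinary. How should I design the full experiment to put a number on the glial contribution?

A driver stock can arrest dismantling with no effector present. For repo-GAL4, be prepared for something like half to two-thirds of junctions to persist, even when UAS-only animals look fine. Your present comparison would attribute all of that to shibire. The cause is unknown and the evidence is narrow, so you need your own baseline.

1. Cross your GFP-carrying driver to the background strain in the very first round. Alongside it, set up driver × UAS-shibire and UAS-shibire × background strain. Defer other tissues before giving up any of these.
2. Begin testing a reserve driver, such as Gliotactin-GAL4, without shibire. It may have a background of its own.
3. Keep every cross at 18°C, then transfer white prepupae to 29°C together.
4. At 7 h, examine muscle 4 in segment A3. Call postsynaptic arrest when Dlg surrounds boutons continuously with no filopodia. Call presynaptic arrest when HRP shows two or more distinct, linked boutons. Tally these separately, because UAS-only animals can show some presynaptic arrest.
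5. For each score, calculate excess arrest = experimental proportion − higher control proportion. Bootstrap whole animals for the confidence interval.
6. If the driver baseline is high, backcross or move to a cleaner driver. With two-thirds already arrested, the excess can never exceed one-third, however many pupae you dissect.
7. Confirm any excess with an independent driver whose baseline is low, and compare developmental landmarks to rule out overall delay.
8. Image glia between 2 and 5 h, including in driver-only pupae. Processes have normally mostly withdrawn by 5 h, but they can linger with the driver alone, so your images do not yet implicate shibire.

In the proposal, present the number as additional arrest associated with glial shibire expression. It does not give the share of dismantling done by glia, and it is not evidence of engulfment.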